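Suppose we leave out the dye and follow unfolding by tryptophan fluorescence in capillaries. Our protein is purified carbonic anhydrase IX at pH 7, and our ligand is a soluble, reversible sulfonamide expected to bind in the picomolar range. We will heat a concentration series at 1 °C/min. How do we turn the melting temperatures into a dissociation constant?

Look first at what happens beyond one equivalent. With some of these sulfonamides, Tm stops climbing there, although equilibrium theory predicts a further rise. Fit everything, and the model mistakes that missing rise for weaker binding. So if you see this, force the ligand-depletion model through the ligand-free and 1:1 points only. That Kd is provisional. Repeat near pH 5, weakening binding until the whole curve fits from its own baseline. Multiply each Kd by the fractions of deprotonated sulfonamide and protonated zinc-bound water. If the products agree within about twofold, keep your estimate.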